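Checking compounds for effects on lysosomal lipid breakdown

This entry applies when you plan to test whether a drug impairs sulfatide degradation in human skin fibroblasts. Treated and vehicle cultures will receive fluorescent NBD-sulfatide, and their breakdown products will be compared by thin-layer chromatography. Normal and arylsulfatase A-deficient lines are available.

1. Per 35 mm dish, add 5 nmol NBD-sulfatide in 1.5 µL methanol, premixed with 1.5 µL FuGENE HD. This carrier works in fibroblasts, although its three- to fourfold loading advantage over albumin in deficient mouse astrocytoma cells may differ here.
2. Wash after 6 hours to remove free label, then chase for 18 hours.
3. Extract the chase medium on C18 for chromatography, because fibroblast extracts give much weaker product signals.
4. Include deficient cells to define background. Flag drugs that lower galactosylceramide in the medium without reducing viability.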